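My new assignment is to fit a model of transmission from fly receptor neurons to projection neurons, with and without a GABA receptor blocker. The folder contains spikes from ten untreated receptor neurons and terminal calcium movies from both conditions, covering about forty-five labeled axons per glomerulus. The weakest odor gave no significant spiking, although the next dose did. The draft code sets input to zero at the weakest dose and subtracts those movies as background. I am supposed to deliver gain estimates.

That zero worries me most. Ten recordings can miss a small rate increase that forty-five axons reveal when imaged together. If the background movies contain a real response, subtracting them removes input and distorts my gain estimates.

I'll replace zero with a range of increases, Δr, allowed by the spike confidence interval and dose-response curve. Using the measured trial-to-trial standard deviation σ, I'll calculate d′ = Δr√45/σ. That is nearly seven times single-cell detectability, although correlations and optical noise will reduce it. The practical advantage is thinly documented, so I need to check our movies.

I'll extract ΔF/F from the whole terminal field, average repeats per fly, and use solvent trials as the blank. If the weakest response exceeds solvent and fits a rising dose series, it stays in the model, especially if projection neurons respond too.

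I also need spike curves under the blocker. GABA drugs can change calcium at the terminal itself, so I'll keep firing and calcium as separate variables and compare them before assigning any drug effect to receptor sensitivity.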